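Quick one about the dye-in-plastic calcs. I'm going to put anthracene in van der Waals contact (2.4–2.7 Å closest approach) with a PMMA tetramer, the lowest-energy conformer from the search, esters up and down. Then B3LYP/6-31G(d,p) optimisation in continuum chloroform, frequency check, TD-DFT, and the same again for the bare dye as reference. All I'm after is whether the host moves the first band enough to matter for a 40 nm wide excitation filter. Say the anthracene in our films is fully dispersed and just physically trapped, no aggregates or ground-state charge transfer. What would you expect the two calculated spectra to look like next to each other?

Think about what the anthracene feels in your film. It sits in a glassy cage of methyl and ester groups that vibrate but barely rearrange. When it absorbs, it goes from one state with no dipole moment to another with essentially none. The host has no low-lying states to mix with, and you have excluded aggregation and charge transfer, so it is still an ordinary anthracene molecule, mainly sensing the polarisability around it.

Your single conformer does show it only one of many possible cages. To change your decision, though, turning the esters would have to move the band by something like 10 nm, or roughly 0.09 eV. With no dipole change for their fields to act on and no strong hydrogen bonding, I would expect differences of only a nanometre or two. Both calculations also already include chloroform, whose refractive index is close to that of PMMA, so most of the general environmental red shift is present in the reference.

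During optimisation, the dye will feel too little attraction because B3LYP lacks dispersion, and it may drift away from the tetramer. That could understate the shift, so check the final separation and add a D3 correction if needed. Even at proper contact, however, the tetramer only replaces some continuum with material of similar polarisability, so I would not expect a different decision.

You should see two nearly superimposable spectra, with the same anthracene-centred HOMO to LUMO first band, similar oscillator strengths, and a shift of roughly 0–3 nm, probably to the red. That will not matter for a 40 nm filter. Centre the filter using the measured absorption, whose main vibronic peaks lie near 360 and 380 nm, because the vertical TD-DFT calculation omits that structure and its absolute error can exceed the host shift.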